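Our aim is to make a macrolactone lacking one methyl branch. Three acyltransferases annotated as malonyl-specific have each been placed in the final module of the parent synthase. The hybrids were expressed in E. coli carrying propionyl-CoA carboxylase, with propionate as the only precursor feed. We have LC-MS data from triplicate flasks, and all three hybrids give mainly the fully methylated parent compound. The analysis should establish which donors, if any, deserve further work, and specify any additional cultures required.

All three donors will be recorded as undetermined for now. Propionate raises methylmalonyl-CoA while native malonyl-CoA stays scarce, so even a properly selective domain can produce mainly the parent compound.

The deciding data will come from a host carrying Rhizobium trifolii matC and matB, integrated under lacUV5 control, to import and activate malonate. Each hybrid will be run in both hosts, with and without 20 mM neutralized sodium malonate. Cultures in rich defined medium will be cooled to 18 °C at an OD600 of 0.6, given 0.1 mM IPTG, 20 mM propionate and any malonate, and harvested after six days.

We will tabulate both absolute titres and their molar ratio by host and feed. Donors will be ranked on the matBC cultures fed malonate, after checking that desmethyl titre itself rises and that the rise needs both genes and feed.

The ratio can move more than a hundredfold, although the evidence covers few constructs. If it barely moves, we will confirm by LC-MS that malonyl-CoA increased before attributing failure to the enzyme.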